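A working type IA partition cassette can look inactive when you test whether it stabilizes a small, unstable plasmid. In E. coli DH5α, the RA3 cassette flanked by lac operators leaves a low-copy mini-RK2 vector about as unstable as the empty one. With lacIq on the backbone, the same cassette keeps the plasmid in roughly two thirds of cells after 20 unselected generations, instead of about a tenth. Trusting a single negative result would make you discard a functional system.

A likely explanation is that the cassette's ParB protein spreads along DNA and silences vector genes unless operator-bound LacI blocks it. The lacIq fragment could instead help by changing the backbone's spacing or transcription.

For the operator-flanked RA3 cassette on mini-RK2 in E. coli, put lacIq on the backbone. One working layout places a symmetric lac operator on each side of the complete cassette, with the origin, replication genes, marker and reporter outside, and leaves IPTG out of the medium. An IPTG-inducible cassette can still work: in E. coli, 0.02–0.2 mM IPTG improves retention with tac-driven Pseudomonas aeruginosa parA-parB-parS carrying its own lacIq.

Always run the matched empty vector alongside, and confirm that it is lost rapidly. Mini-RK2 can be almost completely stable in DH5α. Weakening the trfA promoter is not enough, but combining that with RK2 korA and korB, without incC, in a trimmed backbone makes it highly unstable. Measure the fraction of colonies carrying the plasmid at the start and after 20 and 40 unselected generations. In E. coli, scoring a xylE reporter by spraying with 10 mM catechol matches replica plating and is quicker. Repeat the controls in each host, because even with operators and lacIq, the RA3 cassette stabilizes much less in Agrobacterium tumefaciens than in P. aeruginosa.

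Plain cloning is enough when a cassette already stabilizes your vector and you only need to know that it works.

Whether other type IA cassettes, replicons or hosts need operators or lacIq is not established, so start by comparing your construct with its empty vector. Before calling any type IA cassette inactive, test it between lac operators on a backbone carrying lacIq, beside the matching empty control.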